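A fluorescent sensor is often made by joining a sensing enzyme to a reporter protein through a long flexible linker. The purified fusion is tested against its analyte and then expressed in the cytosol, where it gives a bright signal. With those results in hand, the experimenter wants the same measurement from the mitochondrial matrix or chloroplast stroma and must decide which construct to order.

An organelle signal requires expression, sensing and import. Purified protein tests sensing, and cytosolic fluorescence tests expression. Neither tests import, so a linker can pass both and still prevent targeting. In the NADPH sensor NTRC–roGFP2, 45 Gly/Ser/Ala residues can block accumulation, whereas 30 permit it without sacrificing response. It follows that you should shorten the linker before trying stronger presequences or new compositions. Build a 30-residue version beside the original, with identical targeting peptides. The evidence is narrow and the mechanism unknown, so check both against an organelle marker and retest sensing.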